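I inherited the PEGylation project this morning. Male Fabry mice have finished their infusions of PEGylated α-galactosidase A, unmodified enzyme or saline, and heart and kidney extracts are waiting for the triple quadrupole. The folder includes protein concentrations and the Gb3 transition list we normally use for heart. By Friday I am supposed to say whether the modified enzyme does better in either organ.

Can I treat both organs alike? Total Gb3 will do for heart, but kidney also holds mono- and di-hydroxylated Gb3, which infused enzyme leaves almost untouched. Suppose that pool is 50 units and the enzymes leave 4 and 12 units of the rest. I would be comparing 54 with 62 and overlooking a threefold difference.

So my transition list must cover zero, one and two extra hydroxyls, spaced by 15.9949 Da, across saturated and unsaturated C16–C26 chains. If our transitions use sodium adducts, I need to rule out potassium adducts, which fall within 0.021 Da of an added hydroxyl.

I'll lock the assignments using pooled saline and treated kidney, normalize to internal standard and protein, and sum by class for each animal. My kidney answer will be the PEGylated-to-unmodified ratio of geometric means for non-hydroxylated Gb3, with a confidence interval.

Each class and the total also get reported as percent of saline. I can't assume PEGylated enzyme follows the usual pattern, and if it lowers the hydroxylated classes, that is a finding of its own.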